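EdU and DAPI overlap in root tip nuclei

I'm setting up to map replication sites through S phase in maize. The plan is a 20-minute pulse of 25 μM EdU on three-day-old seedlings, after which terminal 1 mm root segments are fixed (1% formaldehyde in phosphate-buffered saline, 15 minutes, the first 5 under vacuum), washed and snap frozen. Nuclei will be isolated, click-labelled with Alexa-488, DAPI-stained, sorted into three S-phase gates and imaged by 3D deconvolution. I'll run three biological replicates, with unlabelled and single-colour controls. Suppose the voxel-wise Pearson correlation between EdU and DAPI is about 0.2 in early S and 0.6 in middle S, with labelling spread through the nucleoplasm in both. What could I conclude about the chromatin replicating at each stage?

A 20-minute EdU pulse marks DNA made during a small slice of an S phase lasting hours, while DAPI intensity mainly reports local DNA concentration, with some preference for AT-rich sequence. Their voxel-wise correlation within the nucleus therefore tells you how closely replication follows chromatin density. Two patterns can both fill the nucleoplasm and still occupy quite different parts of that chromatin.

Could fixation in PBS or under vacuum create the difference? The brief vacuum draws air out of the tissue so fixative can enter, and formaldehyde in buffered saline is a mild, routine treatment. EdU is already covalently incorporated, so it can only move if the chromatin does. Most importantly, early and middle S nuclei are fixed together in the same roots and only separated afterwards. Slight shrinkage or swelling might shift both coefficients, but producing 0.2 versus 0.6 would take a substantial rearrangement specific to one stage. There is no good reason to expect that here.

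You could conclude that the two stages preferentially replicate chromatin of different compaction. In early S, the weak correlation means replication bears little relation to the DAPI-bright regions, consistent with much of it occurring in loosely packed, weakly stained chromatin. In middle S, replication follows DAPI much more closely, indicating a shift to denser chromatin. Because labelling is dispersed at both stages, these two kinds of chromatin appear to be interspersed throughout the nucleoplasm.

That fits the organisation of maize chromosome arms, where genes alternate with blocks of retrotransposons. Open, gene-rich stretches replicating early and more compact, repeat-rich stretches following in middle S is a reasonable interpretation, although assigning sequences would take FISH or sequencing of the labelled DNA. Your images would directly support a shift from less condensed to more condensed chromatin between early and middle S.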